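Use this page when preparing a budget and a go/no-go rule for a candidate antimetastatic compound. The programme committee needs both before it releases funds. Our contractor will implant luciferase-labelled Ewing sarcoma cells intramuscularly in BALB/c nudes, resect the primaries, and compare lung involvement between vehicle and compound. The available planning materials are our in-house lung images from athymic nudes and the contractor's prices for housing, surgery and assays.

Budgets are normally built around imaging, using the historical positive rate. In this host, deposits may be common yet too small to detect, leaving both arms dark and a useful compound rejected.

1. **Write the decision rule on histological incidence.** Assume for now that 50–60% of vehicle mice will have metastases and that hardly any will glow.
2. **Cost evenly spaced H&E sections for every lung.** This matters most, because extra animals cannot rescue an insensitive readout. Include human-marker staining for doubtful foci and recuts to check negatives.
3. **Fund about ten untreated mice first.** The evidence is narrow and findings vary between labs. Resect at 0.8–1 cm³, compare images with sections, and revise the assumptions.
4. **Price the smallest effect worth advancing.** At 80% power and two-sided 5% significance, 60% versus 30% requires about 84 evaluable mice altogether, while 60% versus 20% requires about 46. Add expected losses.
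5. **Never decide from two dark arms.** They establish neither success nor failure. If the committee requires images, obtain a quote for athymic nudes.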